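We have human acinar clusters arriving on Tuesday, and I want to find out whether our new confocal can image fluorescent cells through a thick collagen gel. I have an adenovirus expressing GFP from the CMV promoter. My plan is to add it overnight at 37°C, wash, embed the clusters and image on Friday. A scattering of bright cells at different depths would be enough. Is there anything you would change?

Your plan is sound, so go ahead at 37°C.

Warm transduction causes trouble in human acinar cells when the label depends on the amylase promoter, as it does with Amylase-Cre and a floxed-stop reporter. The cells start turning duct-like in the incubator, and that promoter fades while the vectors are still being delivered. In that case, transducing overnight at 4°C preserves acinar identity until the vectors are in place.

Your GFP is driven by CMV, which works whether the cells remain acinar or become duct-like. You also only need bright objects to image, so their origin does not matter. Chilling would just postpone expression.

Wash the clusters, add the virus at your usual dose and leave them in the incubator overnight. On Wednesday, wash away unbound virus, embed them and add serum-containing medium. GFP should be visible by Friday. Prepare one gel with untransduced clusters to judge autofluorescence, and keep a few transduced clusters outside the gel, so that you can tell weak expression from signal lost with depth.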